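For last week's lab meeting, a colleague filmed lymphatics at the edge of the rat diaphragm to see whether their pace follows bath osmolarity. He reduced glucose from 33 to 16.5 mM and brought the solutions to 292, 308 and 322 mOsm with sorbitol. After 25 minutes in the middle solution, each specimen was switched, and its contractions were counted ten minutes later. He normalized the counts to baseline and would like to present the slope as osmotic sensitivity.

The slope cannot be assigned to osmolarity, because sorbitol slows these vessels in its own right. At his control concentration, he should expect to lose roughly a fifth of the frequency. Adding more probably exaggerates hyperosmotic slowing, while withdrawing it probably exaggerates hypo-osmotic acceleration. Dividing by baseline cannot remove an effect whose dose changes between baths.

He should repeat the series with mannitol. First he should compare his glucose level with about 5 mM, since high glucose suppresses some lymphatics, and adopt a non-suppressive level. If 16.5 mM passes, he can keep his base, add mannitol in mM equal to the target minus the measured base osmolarity, and verify each bath by osmometer.

His 25-minute wait must move into glucose-only solution, because mannitol is reliable for only about 20 minutes altogether. After confirming that window against glucose-only specimens at equal osmolarity, he can record a 5-minute mannitol baseline and one 15-minute challenge. Counting every minute, alongside time-matched mannitol controls, will catch the early hypo-osmotic rise and later fall that one reading can miss.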